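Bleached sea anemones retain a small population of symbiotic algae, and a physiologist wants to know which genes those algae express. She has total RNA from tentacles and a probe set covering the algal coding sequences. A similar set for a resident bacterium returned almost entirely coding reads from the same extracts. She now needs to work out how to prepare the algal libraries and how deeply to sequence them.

Of N reads, a fraction t maps to the alga, and a fraction c of those is countable coding sequence. Counts therefore equal Ntc, giving N = counts / (tc).

Total RNA is mostly ribosomal, and whatever survives capture lowers c. Although bacteria can reach 0.9, assume 0.2-0.3 for eukaryotes, and 0.2 for sparse algae. Poly(A) selection removes most rRNA, lifting c to about 0.5 and roughly halving N even before any gain in t. She should therefore select before capturing.

Evidence is limited and mixed, so she should verify t and c on her palest anemone, retaining multimappers to reveal rRNA.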